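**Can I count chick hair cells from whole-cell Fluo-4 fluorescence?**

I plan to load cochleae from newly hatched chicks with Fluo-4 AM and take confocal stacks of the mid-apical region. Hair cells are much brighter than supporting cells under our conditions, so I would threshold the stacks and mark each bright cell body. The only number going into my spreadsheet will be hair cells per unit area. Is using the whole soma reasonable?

**Best answer:** A hasty count could merge touching cells or count one cell in two planes, so check the marks by eye. Otherwise, your plan is fine.

The choice of region matters when brightness stands for cytosolic Ca2+. Breaking tip links roughly halves lower-soma fluorescence, while the punctate top appears to stay bright, judging only from example images and individual cell profiles. Including the top could therefore understate a change.

You are only recording how many cells are present, and a bright top helps you find them. Threshold the whole soma and count.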